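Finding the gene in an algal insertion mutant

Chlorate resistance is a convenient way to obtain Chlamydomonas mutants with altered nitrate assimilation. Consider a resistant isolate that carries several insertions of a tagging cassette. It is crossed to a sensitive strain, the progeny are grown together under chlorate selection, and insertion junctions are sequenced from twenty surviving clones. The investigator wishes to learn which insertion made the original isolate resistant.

Build the candidate list from insertions found in most survivors. Loss of any of several genes confers chlorate resistance, and selection recovers spontaneous mutants along with those that inherited the tagged allele. A simple intersection lets one such clone erase the correct answer, and extra reads cannot reveal an insertion it never had.

For n clones with independent exception rate e, this happens with probability 1 − (1 − e)^n. An illustrative rate of 3% makes the risk nearly half for twenty clones. Permit the fewest absences that bring the cumulative binomial probability above 95%, which here means requiring eighteen of twenty. Treat clonal descendants as one event, and keep near matches alongside perfect ones. The actual rate is not established, so estimate it by genotyping further progeny.

Verify each absence by PCR, then cross that clone to a strain bearing the original mutation. An appreciable share of sensitive progeny reveals a second locus and excuses the exception, whereas an allelic noncarrier weakens the candidate. Confirm the gene with independent alleles. Progeny raised without selection and scored afterward need less allowance.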